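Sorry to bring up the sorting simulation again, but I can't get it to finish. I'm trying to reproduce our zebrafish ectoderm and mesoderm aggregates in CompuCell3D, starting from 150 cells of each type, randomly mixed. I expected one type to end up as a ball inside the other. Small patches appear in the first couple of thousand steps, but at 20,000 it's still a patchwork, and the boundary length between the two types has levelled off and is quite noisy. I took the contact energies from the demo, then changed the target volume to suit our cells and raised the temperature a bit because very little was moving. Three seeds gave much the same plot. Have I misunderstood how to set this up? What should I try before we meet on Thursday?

Your setup sounds reasonable, and my first suspect is the raised temperature. A noisy plateau suggests fluctuations are competing with the adhesion differences. Check these in order:

1. The temperature may be too high for your contact energies. Ragged boundaries and patches that form and dissolve would confirm it. Try a quarter, half and three quarters of your current value.
2. The new volume may have upset the balance. If cooling freezes the cells, halve lambda volume, since a stiff constraint blocks movement. Rescale any target surface too, and initialise cells near their target size.
3. The run may be too short. Smooth, persistent patches merge very slowly, especially with larger cells, so allow 100,000 steps or more. Plot boundary length against log time to reveal slow progress.

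Also confirm that the energies favour engulfment. A standard starting set is 2 for ectoderm with itself, 14 for mesoderm with itself, 11 between them and 16 for each with medium, at temperature 10. That should put ectoderm inside, provided there is medium around the aggregate.

Before Thursday, run the short temperature sweep, then the best setting overnight with three seeds. Alongside it, start one run already sorted at your current settings. If it remixes, the temperature or energies are wrong; if it holds, sorting is just slow. As a fallback, return to the demo's cell size and convert pixels to microns afterwards.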